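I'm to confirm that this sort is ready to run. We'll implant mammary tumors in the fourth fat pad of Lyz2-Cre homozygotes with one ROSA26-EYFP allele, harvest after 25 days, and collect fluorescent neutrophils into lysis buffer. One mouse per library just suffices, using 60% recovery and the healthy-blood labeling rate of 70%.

That last rate is borrowed from another compartment. How much of a population gets marked depends on where and when one looks. After a heart attack, a fibroblast activation reporter that later works well initially misses most activated cells, probably by lagging. If our tumor neutrophils are similarly dark, every library will be short of input.

And it can happen: Lyz2-Cre may label only about 20% of mammary tumor neutrophils and half the macrophages, even in homozygotes, for reasons unknown. I'll pencil in four mice per library. Since other groups get mixed results, I'll first measure EYFP in antibody-gated neutrophils at day 25, against a Cre-negative tumor-bearing control. Blood and lung go in too, with alveolar macrophages expected near 100%. The measured tumor fraction will set the final order.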